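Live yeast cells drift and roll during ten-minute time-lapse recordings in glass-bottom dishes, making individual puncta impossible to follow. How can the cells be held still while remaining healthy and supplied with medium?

Coat the glass with concanavalin A, which binds the cell wall and holds yeast still under ordinary liquid medium. Spread 50 to 100 µl of a 1 to 2 mg/ml solution in water over the glass, leave it for 10 to 15 minutes, then rinse with water and let it dry. Add about 200 µl of log-phase culture at an OD600 of 0.2 to 0.5 and let the cells settle for ten minutes. Gently wash off loose cells and add 2 ml of fresh medium.

Use synthetic medium, because YPD fluoresces and interferes with sticking. If adhesion is poor, make fresh ConA with 1 mM each of calcium and manganese chloride, and freeze single-use aliquots. If it's still poor, let the cells attach in sugar-free medium for a few minutes, then restore glucose and allow 20 minutes for recovery.

For strains that won't stick, lay a slab of 1.5% agarose made in medium over the cells and keep the lid on. A microfluidic chamber is better for medium switches or recordings lasting hours.

If the whole field slides together, the cause is stage or thermal drift, so let the dish equilibrate on the microscope for 15 minutes, use focus lock and register the frames afterward. Buds that keep growing after a recording are a good sign that the cells are healthy.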